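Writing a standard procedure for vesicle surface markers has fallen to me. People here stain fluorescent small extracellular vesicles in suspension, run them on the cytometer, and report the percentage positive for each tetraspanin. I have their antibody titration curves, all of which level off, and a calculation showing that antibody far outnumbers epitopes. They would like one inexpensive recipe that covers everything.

I must vary reaction volume and vesicle number for each antibody before fixing any recipe. Level curves and paper excess can hide incomplete labeling: going from 100 to 25 µL can cut CD63 positivity roughly fourfold, resist doubled antibody, and leave CD9 and CD81 untouched. Since the evidence covers few reagents, I will test ours at both volumes, with 2.5–20 µg/mL antibody, 2.5 × 10^6 to 10^7 vesicles and matching isotypes. Each marker gets the least expensive setting at which added antibody, added volume and reduced input all leave its percentage no higher.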